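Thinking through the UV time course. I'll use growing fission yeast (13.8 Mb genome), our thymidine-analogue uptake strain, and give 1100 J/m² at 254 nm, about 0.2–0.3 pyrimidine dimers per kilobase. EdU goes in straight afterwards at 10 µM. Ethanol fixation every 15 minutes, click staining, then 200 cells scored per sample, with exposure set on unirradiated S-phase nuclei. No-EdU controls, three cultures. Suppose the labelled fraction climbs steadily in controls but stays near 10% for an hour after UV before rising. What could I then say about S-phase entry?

The click signal reports EdU incorporated into DNA by any route, so repair synthesis deserves a calculation. At 0.2–0.3 dimers per kilobase, a 13.8 Mb genome carries roughly 3,000–4,000 lesions. At about 30 nucleotides per patch, complete repair replaces roughly 100,000 nucleotides, or twice that in a G2 cell. Replication makes about 28 million. Repair therefore supplies under 1% of a full S-phase signal, spread over hours, and would need to be around ten times greater to rival even a partly replicated nucleus. With exposure set on S-phase nuclei, it should not score. The pattern agrees: every cell is damaged, so visible repair would label most of the population, whereas 90% stay negative.

The opposite error would be cells entering S phase but incorporating too little EdU to count, because lesions slow their forks. However, a few kilobases from each of hundreds of origins already amounts to a megabase or more, well above repair. The roughly 10% that do label, about the share expected to be in S phase at irradiation, also indicate that uptake and detectable synthesis continue. Slow forks could shift the apparent timing somewhat, but are unlikely to hide normal entry for an hour.

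If entry were unaffected, continuous labelling would make the positive fraction climb as it does in controls. The plateau therefore supports the conclusion that UV delays new entry into S phase by roughly an hour, at 15-minute resolution, after which entry resumes. Repair synthesis is not a credible explanation for either the plateau or the rise. Because growing fission yeast are mostly in G2, much of the population will be held before mitosis, so the result should be stated as delayed S-phase entry in the culture, without assigning the whole delay to a G1/S checkpoint.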